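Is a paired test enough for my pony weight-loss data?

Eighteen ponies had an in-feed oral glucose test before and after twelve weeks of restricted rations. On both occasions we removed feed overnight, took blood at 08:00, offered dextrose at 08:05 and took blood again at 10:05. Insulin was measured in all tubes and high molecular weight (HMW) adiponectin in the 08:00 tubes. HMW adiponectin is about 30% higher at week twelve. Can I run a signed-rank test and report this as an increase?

Yes, the ordinary paired analysis is appropriate.

The thing to check in this design is which tube supplied the adiponectin. A dextrose meal can itself lift HMW adiponectin by about a fifth to a half within two hours, even while total adiponectin appears unchanged. Had you compared a resting sample at enrolment with a post-test sample at week twelve, the meal could have explained your entire increase. Your measurements came from the 08:00 tubes, before the dextrose and after the same overnight feed withdrawal on both occasions. The test meal cannot have affected them.

You can proceed as follows.

1. Arrange the data with one row per pony and one column for each visit's HMW concentration.
2. Calculate each pony's change as its week-twelve value minus its starting value.
3. Plot the pairs and inspect the differences. The signed-rank test assumes that they are roughly symmetric. If changes grow with the starting concentration, log ratios may suit it better.
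4. Run a two-sided Wilcoxon signed-rank test.
5. Report the median at each visit, the estimated paired change with its confidence interval, the P value and the number of ponies whose values rose.
6. State in your methods that adiponectin was measured before the test meal, following overnight feed withdrawal.

There is no need to assay adiponectin in the 10:05 tubes or to bleed the ponies again. Use those tubes for the insulin response, as you intended.

If the analysis supports it, report that resting HMW adiponectin increased over the twelve weeks. As with any before-and-after design, attributing the change specifically to the ration would be easier with a control group followed over the same period.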